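Cycloheximide is used to ask whether inducing a gene requires new protein. Some transcripts are held back initially but later recover, probably through stress signalling and loss of repressors. Measured only late, they are wrongly classed as needing no new protein.

Meiotic arrest is used to gather yeast cells with paired chromosomes. During a long arrest, some mutants regain the pairing structure, probably because DNA breaks keep accumulating, and so look healthier than they are. Both assays allow time for a real difference to fade before it is recorded.

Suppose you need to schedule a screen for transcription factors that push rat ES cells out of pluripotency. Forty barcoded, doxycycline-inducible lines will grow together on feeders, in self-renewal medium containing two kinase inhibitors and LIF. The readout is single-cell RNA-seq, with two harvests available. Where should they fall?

This screen also has a trigger followed by a wait. Individual cells needn't recover, as the transcripts and yeast do, because the pool can regain a normal appearance just by outgrowing its responders. Strong factors would then be missed, so you must track cell numbers as well as expression.

In mouse ES cells in serum plus LIF, potent factors alter the transcriptome within 12–24 hours, then deplete their own cells by slowing division and increasing death. Harvesting at about 24 hours preserves strong hits that a three-day wait loses. Rat cells in this medium may behave similarly, but need calibrating.

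1. Induce a few expected strong and weak factors in separate wells.
2. Measure markers, counts and death at 12, 24, 48 and 72 hours.
3. Set the main harvest at the earliest clear response, provisionally 24 hours.
4. Place the second near 72 hours for slower factors, retaining early hits that disappear.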